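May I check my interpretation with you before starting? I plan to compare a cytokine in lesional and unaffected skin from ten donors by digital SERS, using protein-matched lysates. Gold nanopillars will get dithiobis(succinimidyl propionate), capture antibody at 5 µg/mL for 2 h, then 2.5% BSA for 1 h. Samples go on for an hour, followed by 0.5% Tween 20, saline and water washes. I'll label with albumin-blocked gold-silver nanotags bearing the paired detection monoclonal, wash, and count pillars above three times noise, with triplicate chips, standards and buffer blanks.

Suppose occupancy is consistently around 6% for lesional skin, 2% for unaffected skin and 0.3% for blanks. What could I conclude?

I'll picture a cytokine molecule arriving in the lysate. It meets a surface whose reactive esters have already coupled to protein or hydrolysed, so its main route to staying there is the capture antibody. It may not find one within the hour, and once caught it faces detergent, saline and water. Some molecules will be lost or lose their epitope, but antibody complexes generally survive brief washes, and both lysates and the standards get the same treatment. I see no reason for a threefold bias there.

Then I picture a nanotag landing on a pillar with no target. The blanks put that at 0.3%, far below either sample. Buffer cannot reproduce all the stickiness of lysate, but to explain the difference, lesional material would have to add about four percentage points of false counts, over ten times the blank, despite matched protein, blocking on both surfaces and a detergent wash. A wrong cytokine would need to be recognised by both paired antibodies. Neither seems likely to dominate, although lysate on an irrelevant capture antibody would measure any matrix background.

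Could several molecules share a pillar and be counted once? At 6% occupancy, the Poisson correction is only about 3% of the reading, so crowding hardly matters. Subtracting the blank leaves 5.7% against 1.7%, a ratio of about 3.4.

I would conclude that the cytokine is detectable in both tissues and consistently more abundant per unit of extracted protein in lesional skin, by roughly three- to three-and-a-half-fold if the standards are linear over this range. I'd take the final concentrations and ratio from that curve. The result describes immunoreactive cytokine, so it does not by itself identify the producing cells or establish biological activity.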